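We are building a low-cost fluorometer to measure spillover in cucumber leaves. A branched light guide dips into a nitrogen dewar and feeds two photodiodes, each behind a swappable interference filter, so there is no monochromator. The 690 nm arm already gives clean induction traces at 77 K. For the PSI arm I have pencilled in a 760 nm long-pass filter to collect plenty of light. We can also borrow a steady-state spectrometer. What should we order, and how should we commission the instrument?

Order narrow band-pass filters for 730, 740, 750, 760, 770 and 780 nm. The long-pass would gather the very region where PSI is dying away while PSII's shallow tail carries on, and you would read that tail as spillover.

Give the leaves thirty minutes of weak far-red light, then measure R = Fv/Fm through each filter and at 690 nm, using a new matched disc for every replicate. Pure PSII gives about 0.8 and PSI about 0.2, so the filter with the smallest R is the cleanest. Install that one. It will probably be 750 nm, but few species have been examined, so trust your scan.

That filter still passes some PSII light. Take an Fm spectrum at 77 K on the borrowed spectrometer, correct it for spectral sensitivity, and average it over each passband. Write PSII's share as γ = (a + bλ)/Fm(λ), then solve R = γR690 + (1 − γ)RI for a, b and RI by least squares across the six filters. Reject fits that miss the trough, put RI above any measured R, or place γ outside zero to R/R690.

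Have your software output the spillover fraction, (R/R690 − γ)/(1 − γ), with its range for γ = 0–0.20. Recommission whenever the species or pretreatment changes.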